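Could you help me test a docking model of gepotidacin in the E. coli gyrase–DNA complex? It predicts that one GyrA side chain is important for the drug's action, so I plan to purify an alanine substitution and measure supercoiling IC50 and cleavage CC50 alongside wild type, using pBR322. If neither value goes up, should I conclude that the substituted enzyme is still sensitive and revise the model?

First compare how much DNA gets cleaved. An E. coli gyrase variant can resist gepotidacin with both midpoints unraised while its maximal cleavage collapses. CC50 is relative to each enzyme's own maximum, and IC50 measures catalysis, so both miss this.

At equal enzyme concentrations, titrate to saturation. Score nicked plasmid as a percentage of input, subtract each protein's drug-free value, and compare the resulting plateaus. A collapse is evidence for resistance, consistent with your prediction. Count the residue as dispensable for sensitivity only if potency and net plateau both largely survive.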